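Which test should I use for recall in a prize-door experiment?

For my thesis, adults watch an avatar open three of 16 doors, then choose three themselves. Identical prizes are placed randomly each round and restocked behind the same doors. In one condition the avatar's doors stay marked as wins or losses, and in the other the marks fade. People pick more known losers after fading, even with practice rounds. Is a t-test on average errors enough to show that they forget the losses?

A t-test can show that the conditions differ, but two quite different behaviours can give you that average. Many people might forget the losing doors and occasionally stumble onto them. Alternatively, fading might prompt a handful to select the avatar's exact doors round after round. Adults can do this despite practising and answering rule questions correctly, and they clearly haven't lost the locations.

Sort your participants first. Among rounds where the avatar lost at least once, work out how often each person chose its entire set. Call those at 50% or above habitual copiers, and see whether a histogram and alternative thresholds support the split.

Luck seldom produces that pattern. Someone who remembers a single winning door and guesses two of the other 15 matches with probability 1/105. With two remembered winners, it is 1/14.

Now give the proportion of copiers per condition, and the error difference both including and excluding them. If it nearly disappears, your effect sits mainly in that subgroup. Don't treat the trimmed comparison as causal, because fading affects who is trimmed.

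To learn why they copy, ask what they were trying to achieve, and test memory for doors and outcomes separately.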